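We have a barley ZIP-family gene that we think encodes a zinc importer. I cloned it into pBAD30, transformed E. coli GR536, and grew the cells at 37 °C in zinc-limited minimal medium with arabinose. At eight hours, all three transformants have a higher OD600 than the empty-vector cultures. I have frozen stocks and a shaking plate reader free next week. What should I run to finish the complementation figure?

Spend the week testing your negative control. GR536 harbours a ϕ80 prophage, and empty pBAD30 promotes early lysis. Simply interrupting the cloning site reduces this, so your barley gene could win without moving any zinc.

1. Compare your construct, empty pBAD30, plasmid-free GR536, and an inactive-insert or cloning-site-deleted plasmid in zinc-limited and replete media. Poor growth unique to empty pBAD30 suggests false rescue.

2. Record OD600 at six-minute intervals from inoculation. Use linear plots to find stalls below about 0.25, which an eight-hour reading cannot reveal.

3. Spin down samples near the stall and titre the supernatants on sensitive and matched ΔfhuA lawns. Expect ϕ80 to form plaques only on the former. Take viable counts alongside.

4. If lysis appears, remove the host's FRT-flanked resistance cassettes with FLP and adopt the modified plasmid as your control. Because ϕ80 is still present, verify that this control follows the plasmid-free host without collapsing.

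Your figure supports complementation if the barley gene outgrows the validated controls specifically when zinc is scarce. Calling it an importer will also require zinc uptake data.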